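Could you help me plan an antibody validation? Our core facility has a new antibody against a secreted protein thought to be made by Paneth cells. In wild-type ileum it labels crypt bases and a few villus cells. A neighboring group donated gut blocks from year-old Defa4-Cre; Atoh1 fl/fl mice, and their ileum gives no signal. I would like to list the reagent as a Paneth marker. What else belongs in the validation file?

First establish which cells those blocks contain. In year-old animals of this cross, expect goblet and enteroendocrine cells to be depleted from the ileum together with Paneth cells. An antibody recognizing any of them could give your blank result, and the villus labeling makes that a real concern.

1. Stain adjacent sections for lysozyme, MUC2, chromogranin A, and DCLK1, counting per crypt-villus unit against year-old controls. Tuft cells may remain, since ileal ones can form without Atoh1.
2. Mount donor colon alongside. Its secretory cells should survive, showing that the last three stains work in this material.
3. Co-stain wild-type ileum with your antibody and each marker to identify the villus cells.
4. Request mutants six to ten weeks old, and confirm that only Paneth cells are missing before using them as your negative tissue.
5. Corroborate with tissue from a model that directly kills Paneth cells, which should leave no mutant clones.

The age effect is only thinly documented, in mice with excess TNF, so label each block with its age and its measured cell composition.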